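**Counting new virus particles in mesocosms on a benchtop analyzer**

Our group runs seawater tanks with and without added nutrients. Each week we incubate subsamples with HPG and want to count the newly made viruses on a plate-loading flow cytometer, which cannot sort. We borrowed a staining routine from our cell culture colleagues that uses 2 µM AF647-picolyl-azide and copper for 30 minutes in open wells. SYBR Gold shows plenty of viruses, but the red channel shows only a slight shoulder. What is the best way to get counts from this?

**Top answer**

I would restain fresh material before counting that shoulder. Your analyzer faces the same difficulty as a virus sorter: each particle carries so little label that a recipe for cells can leave it in the noise. Your count then depends heavily on where you draw the line.

The main fix is a six-hour, oxygen-free reaction with far less dye. Open wells admit oxygen, which consumes ascorbate and oxidizes the Cu(I) catalyst. Under argon, the reaction can continue long enough for dilute dye to work. Particles can come out brighter with less background, probably in part because less dye binds nonspecifically.

Start with paired subsamples, one with 10 µM HPG and one with none. Five days is a reasonable incubation for coastal water. Concentrate both on 100 kDa filters and rinse three times with PBS filtered to 0.02 µm.

Next, swap the plate for small capped tubes and bubble argon through all solutions. Make up about 250 µL per tube with fresh cocktail, giving 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM each of aminoguanidine and sodium ascorbate, and **0.1 µM dye**. Leave hardly any headspace, and allow **six hours** in darkness at room temperature.

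Wash again on 100 kDa filters, add SYBR Gold, refrigerate at 4 °C and read within 12 hours. Gate on AF647 and side scatter, taking the cutoff from each tank's equally clicked no-HPG sample. Chlorophyll overlaps AF647, so fertilized tanks especially need their own controls.

This timing is a starting point with limited testing behind it. On your instrument, run labeled and control material at both 30 minutes and six hours without touching the gains. Keep the quick version only if it separates them adequately.

If you later want identities, take freshly labeled material to a sorter, confirm both stains microscopically, lyse with liquid nitrogen and alkali, and use multiple displacement amplification.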